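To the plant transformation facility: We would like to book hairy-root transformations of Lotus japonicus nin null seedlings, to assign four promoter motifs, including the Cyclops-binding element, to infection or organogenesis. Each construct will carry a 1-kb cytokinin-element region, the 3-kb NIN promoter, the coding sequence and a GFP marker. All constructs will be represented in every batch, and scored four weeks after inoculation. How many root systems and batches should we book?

Reply: Variation between batches would normally be the first concern, but you have covered it by running every construct each time.

Before settling numbers, consider that all your comparisons rest on a pared-down control. When the unmutated construct has little capacity to spare, a mutation can extinguish a process that a fuller gene would maintain. Replication cannot correct this, since every replicate carries the same weakness.

Your 1-kb region is such a baseline. It restores infection threads well, but gives infected nodules on fewer than half of root systems. Mutate the Cyclops-binding element and both threads and nodules will disappear, so you would conclude, with excellent statistics, that organogenesis requires it. With a 5-kb region, threads are still lost but nodules form. Why the flanks help is unresolved, and your other three motifs may or may not be similarly affected.

Please rebuild the series on about 5 kb, comprising the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream. Then book one pilot batch of the intact construct, with wild-type and empty-vector controls. Expect infected nodules on close to nine in ten transgenic root systems carrying the intact construct. We can calculate the main booking from the pilot rates and the smallest reduction that you care about. Allow time to score threads, total nodules and infected nodules separately, using fluorescent bacteria and sections, because uninfected nodules are your evidence that organogenesis survives a mutation.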